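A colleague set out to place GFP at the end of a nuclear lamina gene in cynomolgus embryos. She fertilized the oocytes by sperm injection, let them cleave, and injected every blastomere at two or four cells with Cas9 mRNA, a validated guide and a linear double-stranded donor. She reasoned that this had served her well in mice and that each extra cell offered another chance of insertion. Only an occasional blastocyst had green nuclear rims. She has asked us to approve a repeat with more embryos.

The repeat should use zygotes. The benefit of 2-cell injection in mice does not extend to cynomolgus embryos, whose knock-in yield falls sharply after the first cleavage and again at four cells. Being closer to genome activation does not rescue it, and the reason has not been established.

Her argument about extra chances assumes that cells stay equally receptive. For n independent cells with success probability p, the positive fraction is 1 − (1 − p)^n. If p drops far enough with stage, a larger n cannot compensate.

We recommend the following revision.

1. Watch for pronuclei starting about six hours after sperm injection, and put 1–3 pl into each zygote once two are visible. This is the essential change.
2. Make up the mix with 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor bearing roughly 800-base homology arms.
3. Supplement it with 100 ng/µl CasRx mRNA and three or four guides against POLQ transcripts at 50 ng/µl apiece. Less microhomology-mediated end joining leaves more breaks available for homology-directed repair. She might gain about half again as many positives, depending on the locus.
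4. Allocate embryos from every collection to both POLQ and control guides. Compare within collections over at least three rounds, so that egg quality does not masquerade as a treatment effect.
5. Use quantitative RT-PCR to establish that POLQ transcripts fell.
6. Report positive blastocysts per injected embryo, since counting only survivors hides toxicity. Sequence both junctions, since fluorescence alone does not prove correct insertion.

The preference for zygotes rests on limited evidence and might differ with Cas9 protein or another donor type. Later injection would be justified only by beating a concurrent zygote group. She should also bear in mind that the knockdown's genomic safety is barely characterized, and that support in monkeys extends only to cultured embryos.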